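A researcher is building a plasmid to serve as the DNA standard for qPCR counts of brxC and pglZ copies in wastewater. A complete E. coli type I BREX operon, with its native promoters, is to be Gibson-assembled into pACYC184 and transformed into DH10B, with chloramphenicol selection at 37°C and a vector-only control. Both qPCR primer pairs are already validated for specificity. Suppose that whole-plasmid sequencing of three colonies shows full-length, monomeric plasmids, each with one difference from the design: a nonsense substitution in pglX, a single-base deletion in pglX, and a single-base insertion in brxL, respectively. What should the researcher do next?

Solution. Start with what the sequences suggest. Three colonies carry three different disruptive mutations in the operon, which looks more like selection against the intact construct than random assembly error. Native promoters on a multicopy vector may make functional BREX burdensome to DH10B. For a phage-defence experiment, that would justify rebuilding with controlled expression. A qPCR standard, however, only has to supply the correct target sequences in a known number of copies.

Next, locate the changes relative to those targets. Two lie in pglX and one in brxL, while whole-plasmid sequencing shows that brxC and pglZ match the design in every clone. Both amplicons, including their primer sites, are therefore intact and present once per plasmid. Any polar effect on downstream expression is irrelevant because the template is purified DNA, and a single base gained or lost has a negligible effect on molecular mass.

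Then consider whether the plasmid will survive propagation. Continued selection could favour deletions that remove a target, but these clones have already grown enough to be sequenced and remained full-length and monomeric. Their mutations have probably relieved whatever burden existed, so repairing them could make the standard less stable. Methylation is no obstacle either. The brxL mutant may still methylate adenines through PglX, but PCR polymerases copy such templates readily.

Finally, consider how mass becomes copy number. Supercoiled plasmid can amplify less readily in early cycles than the fragmented DNA extracted from wastewater, which would inflate the estimated counts. This is handled by the ordinary preparation of a plasmid standard and gives no reason to screen more colonies.

The researcher should go ahead with the pglX nonsense clone, although any of the three would very likely serve. Linearise it at a unique site outside both amplicons, quantify the purified DNA fluorometrically, and prepare the dilution series for both assays using the full sequenced length.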